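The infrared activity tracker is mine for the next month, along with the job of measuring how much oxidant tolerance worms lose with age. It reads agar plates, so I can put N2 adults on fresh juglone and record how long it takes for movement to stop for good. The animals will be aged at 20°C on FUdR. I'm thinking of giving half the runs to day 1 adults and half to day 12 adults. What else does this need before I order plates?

Juglone resistance in worms kept this way rises before it falls. It peaks near day 3, and day 1 adults die sooner than day 12 adults. The tracker will be following the same deaths I would score with a pick, so my two groups would make aging look protective and hide the decline entirely.

The runs are better spent on more ages. I'll stagger synchronized cohorts to reach days 1, 3, 5, 8 and 12 together, with at least three biological replicates of 20 worms each. Siblings can go on paraquat and into 37°C heat, which will show how far the age ranking depends on the stressor. Paraquat resistance also tops out around day 3, whereas day 1 is a sound reference for that heat assay.

Because results differ between labs, my first week goes to piloting the whole series. I expect day 3 to last longest on juglone. If it does, the remaining runs go to days 3 and 12, and I'll report the drop between them.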